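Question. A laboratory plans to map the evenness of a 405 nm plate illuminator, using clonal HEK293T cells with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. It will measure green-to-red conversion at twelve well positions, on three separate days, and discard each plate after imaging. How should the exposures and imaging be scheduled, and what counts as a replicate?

Model answer. An enzyme tethered at both ends needs two cuts to escape, and incomplete cutting would free very little. That may be why this construct can photoconvert without recombining, and why recombination experiments call for full-length Cre followed by one PhoCl and two ERT2 domains.

Here, however, the measurement is the colour change itself, which occurs whether or not Cre goes on to work. Failed recombination cannot alter the map.

Keep the cells and induce all wells alike. Use an exposure short of saturation, and image immediately, because the red fades within minutes. Measure one position per exposure, on a fresh plate, so that delays match. Treat each day as a replicate, and compare positions within days.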